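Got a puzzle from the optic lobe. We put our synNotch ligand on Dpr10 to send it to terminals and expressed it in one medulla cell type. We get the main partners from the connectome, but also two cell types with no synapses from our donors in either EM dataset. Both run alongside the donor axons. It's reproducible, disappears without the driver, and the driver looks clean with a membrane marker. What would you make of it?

My best bet is real contact without synapses. SynNotch needs only membrane apposition, and Dpr10 fusions can label non-partners even when enriched at terminals. I'd consider these explanations, in order:

1. Residual ligand on the axon shafts activates neighboring cells. Try a synaptobrevin or syndecan fusion, since neurexin, syntaxin and DIP-gamma can have the same problem. Evidence is mixed and may not carry over to the medulla, so check that the two extra types disappear while known partners remain. Staining can't settle this, because even a selective ligand can appear along axons. Lowering expression may help, but can lose real partners.

2. The Dpr10 fusion creates contacts. If it retains its binding domain, it could engage DIP-alpha or another partner on those cells, and even alter wiring. Check both types for DIP expression in published single-cell data, and compare donor morphology with and without the fusion. Deleting the first Ig domain should remove that binding, though you'd need to recheck localization and specificity.

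3. The label records development, either through transient contacts or earlier, broader driver expression. Use temperature-sensitive GAL80, if your driver is sensitive to it, rearing at 18°C and shifting adults to 29°C for about five days. Loss of just the extra types would support this.

I'd test both replacement ligands alongside Dpr10 first, with no-driver controls, while setting up the adult-only cross. Also look in the EM volumes for direct membrane contact, which synapse tables omit. Unless a synapse-specific method such as synaptobrevin GRASP says otherwise, report these two types as putative nonsynaptic contacts.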